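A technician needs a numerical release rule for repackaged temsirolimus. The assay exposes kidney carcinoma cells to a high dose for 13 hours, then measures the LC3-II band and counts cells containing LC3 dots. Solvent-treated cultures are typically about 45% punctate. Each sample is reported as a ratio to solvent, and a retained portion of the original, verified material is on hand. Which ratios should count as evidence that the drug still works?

The usual rule accepts ratios above one, but it treats the amount of LC3-II as though it measured production alone. Let L be that amount, F its formation rate and k its clearance rate constant. Then

dL/dt = F − kL,

so near steady state, L = F/k.

If drug multiplies F by a and k by b, the treated-to-solvent ratio is about a/b. Flux, kL, rises whenever a exceeds one, yet the signal falls whenever b exceeds a. Doubling formation while quadrupling clearance, for example, would halve the band.

A heavily punctate baseline suggests high flux and makes this outcome worth considering. The algebra cannot predict a or b, and experimental support is limited to one line at high dose. Measure the direction and acceptable ratios with verified material in at least three independent, matched runs.

Reduced formation also lowers L. Chloroquine drives k toward zero, so it should prevent a fall caused by faster clearance. Where the reference falls, release samples with matching falls in dots and LC3-II, prevention by chloroquine, preserved viability and loss of phospho-S6 without chloroquine.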